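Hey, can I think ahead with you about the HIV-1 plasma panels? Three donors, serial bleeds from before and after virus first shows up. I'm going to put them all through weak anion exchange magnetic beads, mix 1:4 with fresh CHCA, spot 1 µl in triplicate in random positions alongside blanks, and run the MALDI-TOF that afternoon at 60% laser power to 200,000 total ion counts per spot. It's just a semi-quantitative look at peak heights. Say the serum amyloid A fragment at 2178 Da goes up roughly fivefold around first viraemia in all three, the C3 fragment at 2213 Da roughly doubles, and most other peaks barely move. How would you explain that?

Let's put the pattern on the board: two peaks rise by different amounts, at the same stage in three people, against a mostly flat background. What could produce that?

We might first suspect the instrument, since crystal quality and laser response vary between spots. But we have the same matrix, laser setting and afternoon throughout, and random positions keep drift from lining up with bleed date. Variation of a few tens of percent is plausible, whereas we need a selective fivefold change that repeatedly tracks viraemia. Acquisition differences are a poor explanation.

Next, our peaks compete for bead capacity, ionization and a fixed total of 200,000 counts. If an abundant species disappeared, others could rise without changing in concentration. We would then expect many peaks to rise together, though, and most of ours stay put. Competition may bend the exact ratios, but it is unlikely to create this pattern.

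We should also remember that these are fragments, and that complement in particular can be cleaved after collection. For handling to explain the result, it would have to change around first viraemia in all three donors, and we would expect wider disturbance of the peptide profile. Nothing here suggests that.

So we would read this as an early systemic acute-phase response to HIV-1. Innate cytokines such as IL-6, IL-1 and TNF drive the liver to make serum amyloid A, and more precursor gives more of the 2178 Da fragment. C3 is already abundant and only modestly inducible, so its smaller fragment rise fits increased complement activation and cleavage, perhaps with some extra synthesis. We would report roughly fivefold and twofold increases in fragment signal, bearing in mind that these reflect both production and proteolysis, so the intact proteins need not change by the same factors.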